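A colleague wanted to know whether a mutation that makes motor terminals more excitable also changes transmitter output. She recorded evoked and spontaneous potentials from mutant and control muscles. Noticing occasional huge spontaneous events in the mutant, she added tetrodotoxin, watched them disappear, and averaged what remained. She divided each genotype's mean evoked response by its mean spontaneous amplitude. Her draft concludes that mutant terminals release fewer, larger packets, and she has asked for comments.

The conclusion is premature, because removing the giant events does not establish that the rest are single vesicles. Minis at such synapses can remain enlarged under tetrodotoxin or without calcium, and using them can understate release by roughly 40%. Medians stay elevated too.

She should obtain the unit from nerve stimulation. After recording the mean evoked amplitude V, she should reduce calcium in drug-free saline until about 80% of strong, suprathreshold stimuli fail, finding that concentration separately for mutant and control. Several hundred trials should supply about 100 correctly timed responses. Quantal size, q, is the center of their first amplitude peak above the failures, since their mean includes some multiples.

With resting potential and input resistance comparable across salines, quantal content at working calcium is V/[q(1 − V/D)], where D is reversal potential minus resting potential.

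Multivesicular release is the probable explanation for enlarged minis, but support is indirect. A first peak of control size would favor it. A peak that remains shifted as calcium falls further would support her larger packets.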